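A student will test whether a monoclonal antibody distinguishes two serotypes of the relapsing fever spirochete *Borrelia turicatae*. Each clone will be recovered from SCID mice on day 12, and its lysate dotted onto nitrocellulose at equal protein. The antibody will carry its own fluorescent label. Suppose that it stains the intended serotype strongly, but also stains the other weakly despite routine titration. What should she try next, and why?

**Model answer.** Nonspecific binding by a secondary antibody can be dismissed, because direct labelling uses none.

Her negative control, however, is defined only by its ancestry. When a trait switches spontaneously, descendants can acquire it even in surroundings that give it no advantage.

Relapsing fever spirochetes change surface proteins by DNA rearrangement. Some cells of the second clone could therefore express the first serotype's protein by day 12, making a specific antibody look cross-reactive.

In the related *B. hermsii*, an antibody-deficient host does not preserve a single serotype. Sparse evidence indicates that most cultures are detectably mixed by day 10, more than expected and for unknown reasons. For *B. turicatae* this is a suspicion to test. She should stain individual cells, since switching should give a bright minority and cross-reaction should give dim staining throughout. She should also compare expression-locus digests and traces from each harvest with those of its inoculum.

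If the control is mixed, she should remake it from a typed clone, collecting earlier with minimal outgrowth. Serial typing from day 3 should set the date, because that starting point is borrowed from *B. hermsii* in immunocompetent mice.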